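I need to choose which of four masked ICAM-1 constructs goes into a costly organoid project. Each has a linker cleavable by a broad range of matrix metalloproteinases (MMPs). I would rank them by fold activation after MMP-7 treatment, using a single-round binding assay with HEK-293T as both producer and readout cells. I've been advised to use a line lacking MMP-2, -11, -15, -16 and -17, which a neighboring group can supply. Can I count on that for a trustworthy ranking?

Yes, provided you use it for both production and readout. In a single-round assay, that knockout removes the background that the cells' MMPs cause in a masked membrane glycoprotein. Yield holds up, and added MMP-7 restores full activity. Changing only the producers has not been shown to suffice.

This matters because undigested activity is the denominator of your ranking. Ordinary HEK-293T can activate these constructs almost completely, pushing even an excellent mask toward a ratio of one. Marimastat reduces that leak but leaves some behind, so with the line available, use it.

The size of the effect differs from lab to lab, so include parental cells once to see yours. Test equal amounts of each candidate, undigested and digested, alongside mock, unmasked ICAM-1 and a length-matched 3C protease linker version. Calculate leak as (undigested − mock)/(unmasked − mock), which is steadier than fold activation when the baseline nears zero.

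Set aside any mask whose 3C version leaks, and any construct that digestion fails to activate. Send the remaining candidate with the lowest leak in knockout cells to the organoid project.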